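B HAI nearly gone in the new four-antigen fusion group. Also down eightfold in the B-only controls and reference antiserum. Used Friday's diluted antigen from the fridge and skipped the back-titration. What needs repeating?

Repeat the B HAI for every group in that run, using the sera you already have. An eightfold drop in the reference points to the assay, so there's no reason to repeat immunizations yet.

Friday's antigen is the main suspect. Low titers usually mean too much antigen, so it may have been diluted incorrectly, whereas simple loss of activity tends to raise them. Titrate the leftovers to find out. For the repeat, titrate a fresh stock aliquot, dilute to 4 HA units per 25 microliters, and confirm by back-titration that day with the same red cells. Run the RDE-treated sera together with reference, negative, serum-only and cell-only controls. If serum is scarce, test the reference first.

Accept the run if the reference is within twofold of its usual titer. If it stays low, check the B strain and whether you normally use ether-treated antigen, then try fresh red cells and another reference aliquot. H1 and H3 need repeating only if their references were off or their back-titrations were skipped too.

Hold off judging the fusion, since a true 1:80 would have read 1:10. If the controls recover and that group stays low, check B domain folding with a conformation-sensitive antibody and look at the domain order. An antigen ahead of B HA can lower B titers, in which case try moving it to the C-terminus so B directly follows the signal peptide.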